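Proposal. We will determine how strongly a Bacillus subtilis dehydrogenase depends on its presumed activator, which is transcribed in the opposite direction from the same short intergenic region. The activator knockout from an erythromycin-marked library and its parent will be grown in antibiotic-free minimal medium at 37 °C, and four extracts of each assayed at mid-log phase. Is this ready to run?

Review. Antibiotic stress would be the usual objection, but your medium contains none. My concern is that a borrowed mutant is trusted to have lost exactly one thing. Biological parts are so interdependent that a targeted change often costs something else, which then gets counted as part of the intended effect. In the yeast lipid pump Drs2p, a substitution meant simply to stop catalysis also leaves both subunits scarce, for reasons still unproven.

Your second casualty could be the dehydrogenase's promoter or first codons, which would make the activator seem more necessary than it is. That is only a suspicion for your strain, although the E. coli Keio deletion of yqhC does remove the beginning of its target, yqhD.

Before growing anything, locate the construction primers' homology arms in the parent genome. Everything between them is gone, so compare that interval with the current annotation on both strands. If the dehydrogenase gene and its control sites are intact, proceed. Otherwise, make a smaller deletion within the activator's coding sequence, sequence both junctions, and assay that strain instead.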